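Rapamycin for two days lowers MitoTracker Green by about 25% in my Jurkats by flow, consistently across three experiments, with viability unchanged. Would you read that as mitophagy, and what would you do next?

Not yet. My first bet is smaller cells with proportionally fewer mitochondria, since rapamycin reduces both cell size and mitochondrial biogenesis. Check forward scatter in your existing files and compare MitoTracker within narrow, matched scatter gates. If the gap mostly disappears, size probably explains it. MitoTracker Green loading can also vary with membrane potential, so stain equal cell numbers and confirm any remaining drop with TOM20 staining or blots for COX IV and HSP60.

To test mitophagy directly, I'd express mt-Keima and measure the ratio of 561 nm to 405 nm excited fluorescence in live cells at about 6, 24 and 48 hours. Include oligomycin plus antimycin A, around 1 µM each for several hours, as a positive control, and 100 nM bafilomycin A1 to collapse the acidic signal and set your gate. A rapamycin-induced increase would be good evidence, especially if ATG7 or FIP200 knockout removes it.

If a reporter is impractical, look for increased colocalization of LC3 with mitochondria after adding bafilomycin for the last four hours, in both vehicle and rapamycin cultures. Avoid two days of bafilomycin, which is toxic, and don't rely on LC3-II alone, since rapamycin induces general autophagy. If flux is unchanged, pursue reduced biogenesis, starting with TFAM protein.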